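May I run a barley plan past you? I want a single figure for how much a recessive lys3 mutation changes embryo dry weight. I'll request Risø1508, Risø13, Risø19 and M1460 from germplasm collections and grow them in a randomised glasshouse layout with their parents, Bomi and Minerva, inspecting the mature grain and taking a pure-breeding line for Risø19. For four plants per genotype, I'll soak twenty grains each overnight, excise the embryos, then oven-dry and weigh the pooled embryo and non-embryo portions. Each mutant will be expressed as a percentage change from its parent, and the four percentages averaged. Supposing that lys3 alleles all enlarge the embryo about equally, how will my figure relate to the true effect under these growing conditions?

Let's follow an embryo from grain filling to the balance. In Risø1508, Risø19 or M1460, it develops with two mutant copies of lys3 and grows abnormally large. Taking a pure-breeding Risø19 line ensures that normal grains don't dilute that sample, and comparing with Bomi or Minerva accounts for the cultivar background.

In Risø13, though, our embryo has a different life. That line is a lys5 mutant, defective in the transporter that brings ADP-glucose into endosperm plastids for starch synthesis. Its grain is shrunken and relatively high in lysine, so it would look convincingly mutant on inspection, but its Lys3 gene is functional. We therefore have no reason to expect the lys3 enlargement. Its embryo may make up more of the grain because the endosperm is lighter, but its absolute dry weight should be near Bomi's or somewhat lower. That line carries a full quarter of our average.

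Next our embryo soaks overnight. It hydrates, starts respiring, leaks some solutes and may begin germinating. Could that change the weight we wanted? Substantial feeding from the endosperm comes later, so we'd expect a shift of roughly a few percent, much of it shared with the parent. Oven-drying removes differences in water uptake. A cold soak of fixed length is sensible, but soaking is unlikely to change the conclusion.

So we are averaging three true effects with one near zero, and our figure will be roughly three quarters of the true lys3 effect, or a little less if Risø13 embryos are undersized. For illustration, a true 60% increase would read as about 45%. We should replace Risø13 with Risø18, which is a lys3 mutant in Bomi, or average only the three genuine alleles. Risø13 could stay as a useful shrunken-endosperm control, kept out of the average.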